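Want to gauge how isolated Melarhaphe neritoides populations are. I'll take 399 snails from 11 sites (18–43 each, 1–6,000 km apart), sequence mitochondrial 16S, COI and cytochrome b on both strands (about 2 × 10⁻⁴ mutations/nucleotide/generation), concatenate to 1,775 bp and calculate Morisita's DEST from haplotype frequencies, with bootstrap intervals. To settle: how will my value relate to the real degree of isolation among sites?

The obvious reading is that DEST near 0 means well-mixed sites and DEST near 1 means isolated ones.

However, the statistic compares how often haplotypes match between sites with how often they match within sites, and a single substitution makes two sequences entirely different. Could mutation erase those matches? Here, 1,775 bp × 2 × 10⁻⁴ gives about 0.36 mutations per sequence per generation, so roughly 30% of offspring differ from their mother. A haplotype survives intact for only a few generations along a lineage. In an abundant snail with planktonic larvae, samples of 18–43 will rarely include such close relatives, so nearly every individual will be unique, however freely larvae travel.

With a few matches within sites and none between them, DEST reaches 1. A chance match between sites can swing it sharply, and with no matches at all it is undefined. Bootstrapping cannot recover sharing that the samples never captured.

A better approach is to use distances between sequences, through ΦST or NST with permutation tests, and check whether related haplotypes cluster geographically. Recalculating DEST from the less variable 16S alone would show its dependence on the marker, and nuclear SNPs would provide an independent measure.

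The obvious reading therefore fails. The concatenated DEST will probably be high, possibly near 1, and can greatly overstate isolation even among thoroughly mixed sites.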